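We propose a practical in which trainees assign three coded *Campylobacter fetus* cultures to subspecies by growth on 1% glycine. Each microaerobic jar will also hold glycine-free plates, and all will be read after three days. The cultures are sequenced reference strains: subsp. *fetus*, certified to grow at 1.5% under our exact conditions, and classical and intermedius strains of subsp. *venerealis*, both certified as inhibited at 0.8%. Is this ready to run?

Most reviewers would worry that a leaking jar could mimic inhibition, but your glycine-free plates would expose that.

I looked harder at letting one pass-or-fail test assign identity, because such tests lose the unusual members of a class. People tracking beads on molecular motors, for instance, discard many real rotors by accepting only tidy circles. Likewise, some *venerealis* strains, including intermedius, tolerate up to 1.1% glycine, so an unknown field isolate must grow above that before being called subsp. *fetus*.

That error requires a *venerealis* strain able to grow at 1%. Your trainees will meet only two *venerealis* strains, and both stop below that concentration under these conditions. The standard plate therefore separates your cultures correctly. Run the practical as written, scoring growth at 1% as subsp. *fetus* and inhibition as subsp. *venerealis*.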